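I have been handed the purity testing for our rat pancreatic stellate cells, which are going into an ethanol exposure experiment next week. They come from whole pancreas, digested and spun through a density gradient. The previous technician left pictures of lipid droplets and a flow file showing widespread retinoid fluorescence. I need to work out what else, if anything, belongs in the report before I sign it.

I should measure mesothelium directly, since the organ's surface went into the digest. In mice it can form roughly a third of a preparation that passes droplet, retinoid, FABP4, EPCAM and CD45 checks. That evidence is limited, and rats may differ.

On the exposure day, I will run Msln and Upk1b against Dpt by qPCR and count GPM6A-positive cells among all nuclei, first validating the antibody on rat pancreatic surface. With mouse cells I would remove contamination by adding SCA1 selection. For rats, I would need to validate a fibroblast sorting marker.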